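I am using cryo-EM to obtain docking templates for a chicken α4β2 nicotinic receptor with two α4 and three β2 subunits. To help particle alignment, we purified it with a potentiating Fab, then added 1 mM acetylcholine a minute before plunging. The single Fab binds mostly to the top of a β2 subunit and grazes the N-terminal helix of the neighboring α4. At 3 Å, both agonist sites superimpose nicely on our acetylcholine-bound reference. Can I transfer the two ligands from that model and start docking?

Your Fab was already touching an α4 subunit when the acetylcholine arrived, and α4 carries loop C, the lid of an agonist pocket. A potentiator favors the agonist-bound conformation, so even a small, remote contact may tilt that subunit and close its lid over nothing. Predict a closed but empty pocket on the contacted α4 and a filled pocket on the other. Neither a high concentration nor a matching backbone establishes that both are occupied, so do not transfer the ligands.

1. Prepare a matched sample by preincubating Fab-free receptor with acetylcholine and then adding Fab. Record both incubation times. This matters most, because it is your best route to a fully occupied template.
2. List every subunit the Fab touches, however slightly, and trace which pocket's lid each carries.
3. Refine both datasets without symmetry. In each map, choose a contour that shows strong acetylcholine density at the uncontacted site, and inspect the contacted site at that level. Confirm that the surrounding side chains are equally well resolved.
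4. Measure subunit tilt and loop C closure against agonist-bound and antagonist-bound references, keeping these results separate from your judgment of occupancy. A functionally silent binder can help you obtain such references.
5. Compare the preparations. A closed pocket that is empty only when Fab came first supports kinetic exclusion, meaning that agonist could not enter in time. If it is empty in both, look into competition, negative cooperativity or poor local resolution.
6. Measure Fab binding with and without agonist, and record current decay on washout. Tighter binding with agonist does not guarantee occupancy on the grid, and a remote potentiator need not slow washout.

Treat this as a prediction to test. The structural evidence is slim and comes from a different receptor, entry rates are unmeasured, and absent density can conceal low occupancy. Exclusion is less likely if your Fab dissociates rapidly or the sample has reached equilibrium.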